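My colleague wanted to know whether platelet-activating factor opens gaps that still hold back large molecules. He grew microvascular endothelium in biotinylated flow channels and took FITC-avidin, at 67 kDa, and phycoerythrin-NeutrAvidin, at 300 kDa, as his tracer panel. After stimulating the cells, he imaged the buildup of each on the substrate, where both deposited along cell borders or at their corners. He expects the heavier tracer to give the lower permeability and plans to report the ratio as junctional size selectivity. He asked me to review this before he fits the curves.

The usual approach is to rank tracers by size, which fails when they take different paths across the monolayer. That happens with polymer-coated streptavidin quantum dots, which appear to pass through cell bodies and can outpace a much smaller protein. Here, however, both tracers are proteins, and both deposited at junctions. They share a route, so his expectation is sound and he should proceed as planned.

For each protein, he should fit captured intensity against time and calculate P = (dI/dt)(V/A)/I₀. The slope gives the flux because capture is cumulative. I₀ is the luminal signal, and both intensities must represent tracer amounts in the same segment. For a channel of width a and height b, V/A is ab/[2(a+b)]. As always, fluorescence must be linear with concentration, and the coating must have binding capacity to spare.

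He can then divide avidin's permeability by that of the larger conjugate and use the ratio to describe size selectivity at the stimulated junctions. I approved the analysis without changes.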